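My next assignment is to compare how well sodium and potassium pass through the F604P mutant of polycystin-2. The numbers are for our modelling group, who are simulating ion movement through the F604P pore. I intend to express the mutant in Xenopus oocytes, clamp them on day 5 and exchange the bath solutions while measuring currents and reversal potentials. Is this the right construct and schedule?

I would worry if F604P were standing in for normal polycystin-2, since the two can respond oppositely to polycystin-1. A question about the normal channel would need 90 ng of wild-type mRNA and a seven-day wait, because it looks silent earlier.

Here, though, the simulations describe F604P itself, so that is what I should measure. It is constitutively open and gives current by day 5. I must keep the dose down, as bench experience is that 60 ng kills most oocytes by then. I will inject 30 ng, include water and dominant-negative controls, and keep my schedule.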